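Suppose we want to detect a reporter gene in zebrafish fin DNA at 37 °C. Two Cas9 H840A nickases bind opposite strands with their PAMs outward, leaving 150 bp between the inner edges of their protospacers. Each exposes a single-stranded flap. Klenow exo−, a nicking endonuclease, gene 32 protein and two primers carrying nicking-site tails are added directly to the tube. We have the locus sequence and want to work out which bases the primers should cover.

Follow the strands as they are made.

1. Write each primer, from 5′ to 3′, as tail, F and O. F complements about 16 flap bases, and the overhang O continues into the interval between the protospacers.
2. The left primer binds its flap, and Klenow extends it rightward.
3. The right Cas9 apparently stays put. The new strand thus spans the 150 bp interval but ends before the right protospacer.
4. Exponential growth requires the right primer to copy this strand. Its F segment has no partner there, so only O pairs.
5. The governing melting temperature is therefore Tm(O). The customary Tm(F + O) includes 16 unpaired bases and can be tens of degrees too high.
6. Gene 32 protein destabilizes duplexes, so Tm(O) needs a margin over 37 °C.

By symmetry, extend both overhangs until **Tm(O) > 50 °C** by nearest-neighbor calculation, usually at 15–25 bases. Tm(F) matters little, and 40–56 °C is sufficient.

Step 3 is inferred, and the 50 °C value comes from experience. With different enzymes or temperatures, find the requirement by varying the length of O.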